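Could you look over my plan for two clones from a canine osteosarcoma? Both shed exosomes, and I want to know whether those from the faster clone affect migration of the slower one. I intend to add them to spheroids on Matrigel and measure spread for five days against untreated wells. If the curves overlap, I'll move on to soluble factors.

Adding exosomes to untreated cells can miss activity. In diffuse midline glioma spheroids, sibling exosomes don't detectably alter untreated migration, yet partly restore migration slowed by the exosome-release inhibitor GW4869. That isn't established for osteosarcoma, so check yours.

Find a GW4869 dose that lowers vesicle release while preserving viability. Run DMSO and continuous drug side by side, each with exosomes or a mock isolate from cell-free medium. Normalise spread to starting area. A clearly larger exosome gain under the drug shows activity in inhibited cells. Make that comparison before switching to soluble factors.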